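What else must happen before your assay says yes? Chytrid fungal spores protected by a metal can survive an inhibitor without growing in it. Measured by the area they cover, they resemble dead spores, and the protection shows only after several days in plain medium.

Kidney tubule cells in a perfused chip can be killed without any rise in the injury marker KIM-1. The marker must be both made and shed, and some compounds possibly suppress shedding, so death needs measuring directly. Each assay loses true cases by requiring an additional step.

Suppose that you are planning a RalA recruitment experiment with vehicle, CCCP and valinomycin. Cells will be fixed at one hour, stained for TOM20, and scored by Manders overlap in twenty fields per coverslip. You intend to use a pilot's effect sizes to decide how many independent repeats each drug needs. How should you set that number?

Recruitment corresponds to spore survival or kidney injury, and sharing pixels to growth or shedding. Ral tends to encircle mitochondria after valinomycin but to form neighbouring puncta after CCCP. Overlap will therefore shrink the CCCP effect, and the pilot may call for many repeats that still show nothing. Because this obstacle is spatial, the extra days that reveal living spores are no remedy. Settle the measure before the sample size.

1. Examine intensity profiles across mitochondria for every pilot treatment.
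2. If peaks are offset, use a sliding-window proximity index throughout, without background-ring normalization, which can invert the effect.
3. Try windows of 4, 8, 16 pixels and onward to the cell's width, and lock the one that best separates controls.
4. Estimate repeats from variation between experiment means, allowing for the tuned pilot's optimism, and collect fresh data.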